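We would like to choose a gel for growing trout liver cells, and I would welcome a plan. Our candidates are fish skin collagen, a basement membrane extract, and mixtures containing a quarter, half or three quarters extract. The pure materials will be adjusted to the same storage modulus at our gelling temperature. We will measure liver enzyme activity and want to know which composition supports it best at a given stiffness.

Two gels of the same stiffness do not necessarily keep it when combined. Dilute porcine oligomeric collagen with half or three quarters Matrigel ends up softer than the collagen itself, though this is not established for fish collagen.

Check your own materials by setting an allowable difference, then measuring the storage modulus of both pure gels and each mixture, the quarter included, at your gelling temperature. If they agree within that allowance, compare enzyme activity as intended. Otherwise, adjust and remeasure the gels, or acknowledge that your ranking confounds composition with stiffness.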